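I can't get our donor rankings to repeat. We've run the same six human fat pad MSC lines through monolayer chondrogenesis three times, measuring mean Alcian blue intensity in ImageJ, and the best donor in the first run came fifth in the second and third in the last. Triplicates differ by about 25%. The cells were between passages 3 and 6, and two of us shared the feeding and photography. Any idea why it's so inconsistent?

Most likely the assay noise is as large as your donor differences. With triplicates differing by 25%, similar lines will swap places by chance.

I'd suspect the imaging first. Mean intensity shifts with exposure, white balance and field choice, especially as monolayers stain patchily. Image whole wells with locked settings and convert to optical density. Check at 20× in brightfield and phase contrast that the blue extends between cells, since intensity and extraction also count intracellular stain and can flatter a line that deposits little matrix. If it's overwhelmingly extracellular in all six, extract the dye overnight in 6 M guanidine HCl, read at about 620 nm, and report it both per well and per DNA from sister wells. Otherwise, count only extracellular blue as positive and rank with pellets, as stain location may not separate donors from one tissue.

Passage comes next, because chondrogenic capacity can fall between passages 3 and 6 at different rates in different donors. Thaw all six at the same early passage, with similar population doublings, and expand in one serum lot.

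Handling could account for the rest, since seeding differences and peeling sheets both change the signal. Standardise density, feed gently with freshly added TGF-β, and stain everything together at pH 1. Have each person handle all six donors so that operator and donor aren't confounded.

The quickest check needs no new cells. Both of you independently photograph and analyse the same stained plate twice. If the rankings change, measurement is a problem. If they hold, look for peeling or edge effects in the discordant triplicates. Then divide each donor's existing values by that run's mean and plot them against passage and operator. Look at the actual spread too, as ranks exaggerate tiny differences.

For the next comparison, use four to six wells per donor in randomised positions, with uninduced controls, across three independent runs. Analyse with run as a blocking factor, treating wells as technical replicates.

If it still wanders, switch to 21-day pellets of about 250,000 cells and measure GAG per DNA using DMMB, which is a better test of chondrogenic capacity. If the donors overlap there too, they may be too similar to rank.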